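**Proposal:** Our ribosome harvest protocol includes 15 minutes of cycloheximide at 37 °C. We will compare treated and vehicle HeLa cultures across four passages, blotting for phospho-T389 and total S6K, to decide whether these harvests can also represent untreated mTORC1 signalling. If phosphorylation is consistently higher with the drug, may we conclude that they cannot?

**Review:** A difference produced by a broad inhibitor can combine several effects, which becomes misleading when the total is assigned to just one. Cycloheximide lets amino acids accumulate, but also depletes NPRL2, a component of the mTORC1 inhibitor GATOR1. Your exposure is about one half-life of the tagged, overexpressed protein, so some loss may well occur. A claim about amino acid sensing would be vulnerable.

However, you ask only whether treated cells can stand in for untreated ones. A reproducible rise answers that whether it comes from amino acids, NPRL2 loss or something else. No division of the effect among those causes could change your decision.

The vehicle comparison is sufficient, so run it as written. If phosphorylation rises, conclude that the pretreatment alters the signal and that these harvests do not report its untreated level.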